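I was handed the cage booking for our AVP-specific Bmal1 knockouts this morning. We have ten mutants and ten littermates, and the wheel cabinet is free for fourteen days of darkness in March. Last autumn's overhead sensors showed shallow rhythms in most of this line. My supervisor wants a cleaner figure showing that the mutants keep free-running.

Fourteen days ends right inside the stretch, roughly days 10–20, when this line tends to lose its running rhythm. Those shallow sensor rhythms don't entitle me to expect cleaner ones on wheels, where probably only a few mice will stay rhythmic.

I'll request four weeks and give every mouse two periodograms, for days 1–10 and 19–28, so a good start can't carry the verdict. Littermates must pass both. Other groups' experience is mixed, so I'll leave the overhead sensors running and see whether the two readouts diverge in our hands.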